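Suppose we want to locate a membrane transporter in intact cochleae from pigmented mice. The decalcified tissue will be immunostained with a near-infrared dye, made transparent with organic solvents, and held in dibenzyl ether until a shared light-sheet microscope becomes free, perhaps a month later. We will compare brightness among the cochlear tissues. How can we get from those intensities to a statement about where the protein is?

First remove the month in dibenzyl ether, either by imaging within a week of clearing or by clearing in ethyl cinnamate. The reason follows from what a voxel records:

Measured intensity = specific label + background at the time of imaging.

Brightness tracks protein only if the second term is small or known. In stained, DISCO-cleared cochleae from pigmented mice, it almost always climbs in the stria vascularis after more than one to two weeks in that solvent, most likely through the extended contact. The rise is chiefly far-red and near-infrared, and it can overtake the first term. Subtracting background from a neighbouring tissue leaves this local excess behind.

In ethyl cinnamate, both terms can stay steady for up to several weeks. At room temperature, give hour-long baths of 20, 40, 60, 80 and 100% ethanol, fresh 100% ethanol overnight, and ethyl cinnamate for a night or more.

Omitting primary antibody isolates the second term. Image such controls at fixed settings on day one and with the samples, treating any strial rise as nonspecific. With a month to cover, choose ethyl cinnamate and include those controls.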